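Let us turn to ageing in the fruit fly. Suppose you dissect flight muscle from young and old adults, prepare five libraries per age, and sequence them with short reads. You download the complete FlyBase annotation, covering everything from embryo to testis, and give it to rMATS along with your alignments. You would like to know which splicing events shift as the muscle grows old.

You might think that a testis isoform would sit harmlessly in that file. But rMATS uses it to construct comparisons, and it may share junctions with a muscle transcript whose abundance changes. Those shared reads probably explain how an absent structure becomes significant, although that mechanism is untested. Extra isoforms can lengthen your list substantially, and the newcomers are a mixture of true and false.

Will a smaller P value rescue you? It helps only partly, since the test never asks whether both paths exist.

So ask that yourself. Picture exons A, B and C. Unless long reads or independent muscle evidence establish both whole paths, demand split reads joining A to B, B to C, and A to C. Count each junction separately, and pool the ages.

Next, rerun your alignments with only the isoforms supported at either age. Match events by coordinates, remembering that path labels can swap. Scrutinise calls unique to the complete annotation, and keep those with support. Report each run's unsupported fraction, and take your important events to RT-PCR.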